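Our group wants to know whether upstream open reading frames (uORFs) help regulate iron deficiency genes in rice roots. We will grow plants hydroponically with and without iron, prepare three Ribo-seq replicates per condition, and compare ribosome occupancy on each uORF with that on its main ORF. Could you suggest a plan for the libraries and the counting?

Cut about 20–38 nt when you gel-purify the monosome RNA. In Arabidopsis and maize, the conventional 27–36 nt slice misses short footprints that can cluster near start codons, which probably reduces uORF-to-main-ORF ratios, though perhaps not by much. Rice needs its own test, particularly as these usually minor reads are more plentiful in some labs than others.

For each replicate, divide raw, in-frame uORF counts by main-ORF counts. Repeat using only 27–36 nt reads. If this consistently changes the apparent iron response, present short, long and combined results. If it doesn't, present one ratio and state the lengths included.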